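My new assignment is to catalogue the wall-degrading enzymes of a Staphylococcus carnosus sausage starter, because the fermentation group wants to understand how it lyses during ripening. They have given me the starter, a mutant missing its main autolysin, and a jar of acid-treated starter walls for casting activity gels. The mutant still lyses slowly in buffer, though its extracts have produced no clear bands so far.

That jar cannot be my only substrate. Staphylococcal walls are heavily cross-linked, so a minor enzyme might cut them without dislodging anything I could see. Above all, I need a less cross-linked derivative of this starter, perhaps a penicillin-binding protein mutant, verified by a shift from oligomers to monomers in its muropeptides. Borrowing a different strain could make detection harder.

I will grow the derivative to early exponential phase, wash and autoclave it, and acid-strip and rewash half. Removing teichoic acids can make even loosely linked staphylococcal walls easier to digest, but some hydrolases stop working without wall polymers. Both versions therefore go into separate gels at around 0.2% weight/volume. I will run supernatants and extracts, renature for three days, and stain with methylene blue.

I am extrapolating from one enterococcal enzyme, and stripping may behave differently in gels than in suspension. Gels of unmodified starter cells, processed the same way, will show whether weakening helps here. New bands will need identification, deletion and complementation, and I will label the catalogue as possibly incomplete.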